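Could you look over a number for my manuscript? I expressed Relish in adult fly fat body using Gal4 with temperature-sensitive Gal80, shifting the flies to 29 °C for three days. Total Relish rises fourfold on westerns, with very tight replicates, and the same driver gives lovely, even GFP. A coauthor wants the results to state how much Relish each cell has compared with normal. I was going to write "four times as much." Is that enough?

Stain for Relish and count the cells that accumulate it before you write that sentence. Even GFP establishes that Gal4 is active throughout, but cells may make or degrade Relish differently. Tight replicates only show that the average is reproducible.

Repeat the three-day shift with flies of the same age, alongside uninduced controls. Find every cell with a DNA stain, then measure Relish in unsaturated images and subtract background. If all the cells brighten together, your sentence is reasonable.

If only some do, choose a cutoff from the controls and score the fraction above it, f, in each fly. With the rest unchanged, responders average 1 + (4 − 1)/f times baseline. Should a third respond, they would be at tenfold while most cells stayed normal. This assumes comparable cell sizes and starting levels, and it runs high if the apparent negatives are weakly induced.

Report f and the responder level together, bootstrapping over biological replicates and trying other cutoffs. There is too little evidence to predict which constructs behave this way, so until you have images, write "fourfold averaged over the tissue."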